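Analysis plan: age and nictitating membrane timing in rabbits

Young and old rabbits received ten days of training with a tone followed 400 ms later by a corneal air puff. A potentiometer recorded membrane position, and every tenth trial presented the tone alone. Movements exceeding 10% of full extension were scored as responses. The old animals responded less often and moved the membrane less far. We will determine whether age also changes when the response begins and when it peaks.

Small, randomly timed movements also pass a 10% criterion. They make up more of a weak learner's detections, so a simple latency comparison could make old rabbits appear mistimed.

We will plot amplitude against latency by age, looking for small movements scattered across the window and confirming that amplitudes overlap. The primary model, fitted separately for onset and peak on tone-alone trials, will be:

`latency ~ age + amplitude + factor(day) + (1|rabbit) + (1|rabbit:day)`

Each trial's amplitude will enter without centering within rabbit or age group. We will also report unadjusted estimates, because adjustment can conceal an effect on both size and timing.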